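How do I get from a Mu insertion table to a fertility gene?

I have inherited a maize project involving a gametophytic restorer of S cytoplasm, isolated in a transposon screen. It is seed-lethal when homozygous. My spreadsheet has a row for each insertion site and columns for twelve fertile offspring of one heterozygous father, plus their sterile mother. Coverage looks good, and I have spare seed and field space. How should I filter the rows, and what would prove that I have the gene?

Remove the maternal insertions, then keep rows present in at least ten of the twelve offspring. Requiring all twelve can delete the answer. Loss of function at many loci restores pollen, and only restored pollen fertilizes, so each cross selects new restorers. Some fertile offspring may really lack the original insertion, however good your coverage.

1. Estimate the risk. With n plants and an independent exception rate e, a perfect-match filter fails with probability 1 − (1 − e)^n. For twelve plants at illustrative rates of 2–6%, that is roughly a fifth to a half.

2. Set the allowance. Take the smallest k for which the binomial probability of at most k exceptions exceeds about 95%. At e = 0.06, k is two, which retains the gene about 97% of the time and passes about 2% of unlinked heterozygous paternal insertions. The true rate is poorly known, so update it from your own genotypes.

3. Consult the pedigree. If you add later generations, treat a whole branch of absences as one possible event, because a new restorer is inherited. Sort by concordance and hold on to near misses even when perfect rows exist.

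4. Investigate the exceptions. Genotype a bigger family, confirm noncarriers by PCR, and cross them with known carriers, both parents being CMS-S heterozygotes. Allelic mutations give about half defective kernels, which argues against your candidate. Normal kernels point to another restorer, so that plant is no evidence against it. This test depends on having a seed phenotype.

5. Resolve linked rows. Pollinate a carrier with a normal-cytoplasm nonrestorer, find recombinants, and score them for roughly 50% starch-filled pollen. Grow plenty, because insertions tens of megabases apart can usually travel together.

6. Obtain independent alleles. They should restore fertility and fail to complement the seed defect. A 5′ untranslated region insertion without a phenotype settles nothing, since the gene may still work.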